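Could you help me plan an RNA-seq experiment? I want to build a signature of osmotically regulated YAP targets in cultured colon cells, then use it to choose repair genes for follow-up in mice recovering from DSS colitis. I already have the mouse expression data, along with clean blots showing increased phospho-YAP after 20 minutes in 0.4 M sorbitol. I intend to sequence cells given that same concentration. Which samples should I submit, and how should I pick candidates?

Change the concentration before paying for libraries. Colonic contents gain only about 100 mOsm/kg early in DSS recovery, equivalent to 0.1 M sorbitol. At that intensity, YAP phosphorylation is expected to fall and target expression to rise. Your blots show the opposite response, which comes from LATS activation at 0.2 M and above. A signature built there could send you after the wrong genes.

1. Establish the direction in your line. Compare 0, 0.05, 0.1, 0.2 and 0.4 M for 20 minutes at equal density. Support for the mild response is limited and reports from different labs are mixed, so make sequencing conditional on this pilot. The switch probably lies between 0.1 and 0.2 M.

2. Quantify phospho-S127 and phospho-S381 against total YAP. Look for a decrease at 0.1 M and your familiar increase at 0.4 M. If the decrease is small, add replicates, since extra sorbitol may reverse it.

3. Prepare the RNA cultures by adding 222 µL of 1 M sorbitol in medium to each 2 mL well, with an equal addition of plain medium for controls. Hold that dose fixed and choose a harvest time by qPCR for CTGF and CYR61 induction. Recheck the dose response at that time if it exceeds 20 minutes.

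4. Verify the pathway. OXSR1 knockout should eliminate both the phosphorylation decrease and the transcript increase. NLK knockdown should leave the decrease in place, so NLK dependence is a poor filter for your candidates.

5. Sequence independent replicates of parental and OXSR1 knockout cells, each with and without 0.1 M sorbitol. Analyze any 0.4 M samples separately as a severe stress contrast.

6. Prioritize known YAP targets that rise at 0.1 M, lose that induction in the knockout, and rise early in mouse recovery. The overlap nominates candidates, but it cannot establish that luminal osmolality drives them in animals.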